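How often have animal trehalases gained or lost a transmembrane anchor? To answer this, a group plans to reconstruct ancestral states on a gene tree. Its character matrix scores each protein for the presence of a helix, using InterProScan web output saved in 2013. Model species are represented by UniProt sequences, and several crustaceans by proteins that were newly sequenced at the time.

Rescore every complete sequence with standalone TMHMM, using SignalP to exclude signal peptides, before reconstructing anything. The need follows from how the matrix arose. Novel queries were calculated afresh, whereas exact UniProt matches could silently lose their helix predictions, reportedly through a licensing restriction. A zero can therefore mean merely that a protein was already in the database. Database coverage clusters by lineage, so false zeros cluster too, and the reconstruction turns them into gains or losses. Code those zeros as unknown until they have been retested.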